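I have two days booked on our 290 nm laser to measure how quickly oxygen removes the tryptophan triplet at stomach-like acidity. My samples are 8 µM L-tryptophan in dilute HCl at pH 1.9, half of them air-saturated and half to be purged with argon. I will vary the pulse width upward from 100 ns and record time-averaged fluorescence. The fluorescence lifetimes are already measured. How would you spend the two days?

Change the solvent before you start. For each 50 mL, dissolve 0.477 g of HEPES, add the tryptophan, titrate to pH 1.9 with HCl and make up to volume, giving 40 mM.

With HCl alone, illumination appears to shift tryptophan toward its brighter zwitterion, producing a 0.5–10 µs rise that can cancel your triplet signal. At this pH, protons exchange at approximately 0.8 µs⁻¹ plus another 0.8 µs⁻¹ per millimolar HEPES. Unbuffered exchange thus keeps pace with triplet decay in air, whereas 40 mM makes it some forty times faster, despite being well outside the normal HEPES range.

On day one, work through 0–40 mM HEPES at maximum irradiance. Look for the shape to stop changing, because even a falling curve can conceal some rise.

On day two, measure both gas conditions across 5–90 kW/cm² at 1% duty cycle. Fit globally using your lifetimes, allowing for a triplet, a radical and a longer-lived dark state. Decay rates around 0.7 µs⁻¹ in air and 0.1 µs⁻¹ without oxygen are only guides, since they are established for neutral solution.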